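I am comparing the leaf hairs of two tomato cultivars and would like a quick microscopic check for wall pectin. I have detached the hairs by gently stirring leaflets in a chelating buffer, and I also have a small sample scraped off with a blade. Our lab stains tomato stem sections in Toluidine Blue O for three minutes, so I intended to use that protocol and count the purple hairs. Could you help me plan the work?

Establish the staining time before comparing cultivars. In Arabidopsis, stirred trichomes need about an hour in this dye, although vortexed ones color in five minutes. Slow entry into undamaged walls is the likely reason. Your section protocol could therefore miss hairs that contain pectin, but tomato needs its own timing.

1. Wash each preparation into phosphate-buffered saline, and combine 20 µL portions with 20 µL of 0.02% dye.
2. Hold separate portions in the dark for 5, 30, 60 and 120 minutes, then tally pinkish purple, faint and clear hairs.
3. Choose a time after which neither cultivar gains positives, extending the series if necessary, and use it for every sample.
4. Vortex some hairs with glass beads as a check on the dye. Faster color in these or the scraped hairs is no evidence of extra pectin.
5. Run Ruthenium Red alongside. If it stains hairs that toluidine leaves pale, adjust the toluidine conditions.

Consider a cultivar low in pectin only when Ruthenium Red and prolonged staining both give weak color, and verify that chemically.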